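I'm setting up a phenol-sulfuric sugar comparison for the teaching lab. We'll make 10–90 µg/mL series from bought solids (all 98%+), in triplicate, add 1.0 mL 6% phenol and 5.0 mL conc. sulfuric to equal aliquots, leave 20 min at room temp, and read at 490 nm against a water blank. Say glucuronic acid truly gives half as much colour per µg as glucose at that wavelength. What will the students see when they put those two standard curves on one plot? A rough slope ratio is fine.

I'll follow the sugars from the bottle, where each may hold some water that gets weighed as sugar. For solids of this grade, a percent or two would move a slope ratio of 0.50 by only about 0.01. Even glucose monohydrate, at about 9% water, would raise it only to roughly 0.55 if left uncorrected. To erase the difference, the glucose would have to be half water, so moisture won't change the lesson.

Once dissolved, glucose simply equilibrates between its ring forms. Glucuronic acid does the same and may slowly form some lactone, but that material is still there to react in strong acid. Neither is appreciably lost while freshly made solutions wait on the bench.

Then the sulfuric acid arrives, and its dilution heats the mixture to around boiling within seconds. Glucose dehydrates to hydroxymethylfurfural and couples with phenol, giving a peak near 490 nm. Glucuronic acid follows a less productive route, with a peak nearer 480 nm, but the stated factor of one half already includes that. Could the two colours drift apart during the wait? Most colour forms while the tubes are hot, and the products then remain stable for hours, so reading after 20 minutes should preserve the ratio. Differences in how students add the acid will mainly add scatter to both series.

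I expect the students to see two approximately straight lines starting near the origin, with the glucuronic acid line about half as steep as the glucose line, a slope ratio of roughly 0.5. Thus 80 µg/mL glucuronic acid should look like about 40 µg/mL glucose, and reading it from the glucose curve would underestimate it by half.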